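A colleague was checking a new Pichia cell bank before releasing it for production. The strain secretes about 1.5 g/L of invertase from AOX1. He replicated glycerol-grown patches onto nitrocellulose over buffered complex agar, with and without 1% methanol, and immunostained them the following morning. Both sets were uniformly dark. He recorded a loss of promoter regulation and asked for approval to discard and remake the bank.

This result does not justify discarding the bank. A normally regulated, high-yielding strain may stain fully without methanol, most likely because modest expression after glycerol withdrawal saturates the assay. The methanol-free plate was therefore an unreliable negative.

Since this behavior is not well characterized, he should verify it by blotting the original stock beside the bank and an empty-vector control, keeping uninduced plates away from methanol vapor. He should then judge regulation from Western blots of serially diluted supernatants, taken from induced and uninduced cultures of equal density. If bank and stock agree, the bank passes this check.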